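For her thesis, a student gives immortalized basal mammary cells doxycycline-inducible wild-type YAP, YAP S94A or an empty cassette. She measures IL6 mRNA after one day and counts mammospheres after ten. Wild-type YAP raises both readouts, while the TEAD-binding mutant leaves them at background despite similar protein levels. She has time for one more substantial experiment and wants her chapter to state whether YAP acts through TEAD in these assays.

**1. The usual approach takes an inactive S94A as proof of TEAD dependence, but this assumes that only TEAD binding is lost. Why does that assumption fail?**

One protein surface can serve several partners, and S94A also loosens YAP's association with serum response factor (SRF). The resulting error can reverse a conclusion, because IL6 induction and sphere formation can vanish with the mutant yet grow stronger after TEAD depletion. So far, she can say only that the mutated region is required.

**2. What should her remaining experiment be?**

She should knock down TEAD in cells expressing wild-type YAP. After measuring which paralogs are present, she should target them together with stable shRNA. Her four essential groups are empty cassette and wild-type YAP, each with control or TEAD shRNA, all given doxycycline. An SRF shRNA pair is a useful addition. Hyperactive YAP is a poor substitute because anchorage-independent growth can distort the counts.

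She must see CYR61 and ANKRD1 go down, or the experiment cannot answer her question. CTGF will not serve, as both TEAD and SRF regulate it.

**3. How should she interpret and confirm the outcome?**

For IL6 and spheres separately, she takes YAP minus empty cassette in each background, then divides the knockdown effect by the control effect. She also plots raw values to catch a shifted baseline. A result close to zero in healthy cells supports dependence. One close to or above one argues against it, without excluding a role for leftover TEAD. Anything between suggests partial dependence or insufficient knockdown.

Adding back shRNA-resistant TEAD checks specificity, and versions defective in DNA or YAP binding test whether the transcriptional complex is involved. If TEAD appears dispensable, SRF is a candidate, though the evidence for it is thin. Follow-up work should deplete SRF, measure both readouts and YAP promoter occupancy, and compare SRF association with the two YAP proteins.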